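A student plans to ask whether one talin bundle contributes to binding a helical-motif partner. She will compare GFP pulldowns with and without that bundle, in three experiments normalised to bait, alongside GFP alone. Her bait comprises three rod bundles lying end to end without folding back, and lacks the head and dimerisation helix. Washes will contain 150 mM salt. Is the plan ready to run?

Model answer: Removing one of several similar parts can mislead if the others then behave differently. For unknown reasons, infected mice can survive the loss of two T cell subsets better than the loss of one. In full-length talin, deleting a binding domain can raise recovery above wild-type, probably by uncovering other sites.

Such unmasking needs a closed starting state. This short, extended bait has none, and lacks the helix that could recruit endogenous talin. Its sites are accessible before the deletion is made.

The plan is therefore ready. She should run the three experiments as described and expect reduced or unchanged recovery. A fall indicates that the bundle contributes, while little change suggests that the remaining bundles suffice under these conditions.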